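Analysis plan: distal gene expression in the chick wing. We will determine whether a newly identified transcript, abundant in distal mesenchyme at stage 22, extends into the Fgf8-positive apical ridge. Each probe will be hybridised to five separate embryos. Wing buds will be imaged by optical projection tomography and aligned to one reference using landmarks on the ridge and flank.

We will detect Fgf8 with fluorescent tyramide, omitting glutaraldehyde. Dark NBT/BCIP would hide the ridge's autofluorescence and thus its landmarks. Rather than leaving a gap, the mapped signal would spread into mesenchyme and mimic coexpression.

Evidence that fluorescence reduces this error is only qualitative, and warping still cannot reliably distinguish touching layers. We will therefore also map a marker known to stop just beneath the ridge. Candidate overlap of similar depth to that marker's overlap with Fgf8 will count as unresolved. Any claim of ridge expression will require double-labelled sections.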